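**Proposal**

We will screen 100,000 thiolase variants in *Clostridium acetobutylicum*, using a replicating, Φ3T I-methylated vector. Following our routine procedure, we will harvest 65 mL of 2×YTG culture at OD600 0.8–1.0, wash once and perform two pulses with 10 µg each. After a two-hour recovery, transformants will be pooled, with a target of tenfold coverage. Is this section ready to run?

**Review**

Not until the cell preparation has been examined, because it carries a late harvest into a job that depends on numbers. A routine that reliably gives a few clones can conceal poor competence for years, and competence can decline as a culture matures.

You need a million transformants. This routine may supply only a few tens of thousands from 20 µg, so most variants would go untested, and the best enzyme recovered could easily fall short of the best one made.

Please specify harvest at OD600 0.2–0.25 and raise the culture to 320 mL. If more cells are wanted, add volume and keep the harvest early. Include a second ice-cold anaerobic wash, resuspend in 1.6 mL, add DMSO to 10% and recover for at least four hours. This combination can improve yield by about three orders of magnitude. Greater uptake by young cells is a possible explanation, but the contribution of each change is unknown, and other groups have had mixed success.

Add a pilot with a methylated replicating plasmid, comparing early and late harvests at equal cell concentration and recovery time. Calculate efficiency as colonies divided by the product of micrograms used and fraction plated. Proceed when it comfortably exceeds 5 × 10⁴ per microgram, leaving a margin for division during recovery.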